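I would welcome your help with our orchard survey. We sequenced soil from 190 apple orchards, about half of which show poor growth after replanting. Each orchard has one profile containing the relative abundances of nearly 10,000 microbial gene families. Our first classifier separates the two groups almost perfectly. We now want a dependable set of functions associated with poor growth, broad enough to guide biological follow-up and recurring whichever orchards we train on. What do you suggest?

Rank the gene families by Gini importance averaged over 20 random forests, each with a different seed and validation subset. A recurring list needs steady ranks, because a single miss excludes a family. SHAP may leave few or no survivors despite comparable accuracy.

Do this inside each of ten train/test splits. Retain families above the knee, the point on the descending importance curve farthest below the line connecting its endpoints. Repeat with the retained families for at most five rounds. Record each round's median AUC and which families appear ten times, at least eight times, and at least once.

Your nearly perfect separation makes it risky to choose a round by AUC alone. A few families can carry the classifier after other informative ones have gone, so examine earlier rounds if the winner's list is very short.

Make sure the unanimous list stabilizes as splits accumulate and test AUC remains close to the full model's. Gini's advantage has not appeared everywhere, so check both metrics' selection frequencies using the same splits. Then confirm the associations in independent orchards.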